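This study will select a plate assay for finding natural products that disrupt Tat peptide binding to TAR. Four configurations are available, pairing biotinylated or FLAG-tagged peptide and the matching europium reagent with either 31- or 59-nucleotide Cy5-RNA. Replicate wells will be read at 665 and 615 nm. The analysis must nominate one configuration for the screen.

The selection criterion will be loss of signal when binding is disrupted. Ranking by brightness would favor streptavidin and long RNA, both of which can contribute nonspecific signal that conceals inhibitors.

For each well, we will calculate R = emission at 665 nm / emission at 615 nm. Fractional loss will be (uninhibited R − test R)/(uninhibited R − no-peptide R).

A configuration will qualify only if labeled bulge-deleted RNA, tagged arginine-substituted peptide and excess unlabeled wild-type partners each remove most of the signal. Some residual signal with mutant RNA is acceptable. Unlabeled mutants must cause little loss. If nothing qualifies, we will revise the tag or RNA length.

We expect to nominate FLAG with the short hairpin despite its weaker signal. That expectation rests on a single buffer condition, so all four configurations will face identical tests.

After titrating the partners and then the detection reagent, we will calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells. Screening will require a value above 0.5.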